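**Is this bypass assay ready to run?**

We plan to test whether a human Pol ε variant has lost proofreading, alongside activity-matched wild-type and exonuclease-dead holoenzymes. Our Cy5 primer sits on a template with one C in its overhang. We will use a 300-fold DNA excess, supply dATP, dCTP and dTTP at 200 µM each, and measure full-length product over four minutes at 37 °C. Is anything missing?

**Best answer**

You are judging an error-correcting system by its response to an error at just one site. That works only if the intact system removes that error. If it lets the error through, having the system and lacking it give the same signal.

Here the corrector is the exonuclease, and the error is whatever goes opposite C. Wild-type human Pol ε can read through C under your conditions about as readily as exonuclease-dead enzyme. It mainly inserts A, which may escape proofreading, although that explanation is unproven. You could see three similar full-length bands and pass a defective variant as normal. Results differ between labs, so check this with your own controls.

Before running the variant, make templates with a single A, G or T, and omit dTTP, dCTP or dATP respectively. Keep your DNA excess and keep the remaining nucleotides at 200 µM, since physiological concentrations can erase the difference you need. Sample every minute and calculate percent bypass as 100 × full-length / (full-length + stalled), averaging the points if they stay level. Pilot both controls on these templates beside your C template, then judge the variant at A, G or T, wherever wild type bypasses clearly less than the dead enzyme.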